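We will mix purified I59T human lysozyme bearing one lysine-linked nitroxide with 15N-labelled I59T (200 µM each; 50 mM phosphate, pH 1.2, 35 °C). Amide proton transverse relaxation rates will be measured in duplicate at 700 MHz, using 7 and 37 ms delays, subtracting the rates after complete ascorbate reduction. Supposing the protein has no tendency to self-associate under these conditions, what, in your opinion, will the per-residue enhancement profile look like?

Your measurement responds to an unpaired electron approaching an amide proton, weighted by the inverse sixth power of distance. Since the nitroxide and the 15N are on different molecules, only intermolecular encounters count, and the labelled protein's own strongly broadened amides are essentially filtered out.

Even without association, molecules collide, so I would first ask whether that could create a convincing pattern. At 200 µM, the spin-labelled molecules are roughly 20 nm apart, and a given amide very rarely has a nitroxide within a nanometre. My rough estimate for random encounters is a few tenths of a reciprocal second or less, with exposed amides at the upper end. That is below a likely measurement uncertainty of around 1 s⁻¹. Lysozyme's large positive charge at pH 1.2 further discourages close approach. A patch of 5 to 10 s⁻¹ would require considerable local enrichment. The tag could provide that by sticking to the protein, but a single small nitroxide at this concentration, working against that repulsion, is unlikely to do so.

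The other possibility is that reduction changes the reference. I59T is destabilised under these conditions, so a shift in pH or temperature could alter conformational exchange and leave a residue-specific difference in R2. However, the solution already contains roughly 60 mM free acid, so the few millimolar ascorbate normally needed should barely move the pH. Exchange broadening common to both measurements subtracts out, and matching peak positions before and after reduction would confirm that the state is unchanged.

I would expect an essentially flat profile near zero, with scatter of roughly 1 to 2 s⁻¹ in both directions and larger error bars for weak or exchange-broadened peaks. Any collision background should be barely detectable, and there should be no reproducible cluster of substantially enhanced residues.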